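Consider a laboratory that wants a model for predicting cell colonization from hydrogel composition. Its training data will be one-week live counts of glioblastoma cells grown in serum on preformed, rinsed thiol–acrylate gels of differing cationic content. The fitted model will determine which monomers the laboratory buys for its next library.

Such counts arise from composition and from handling after curing. Dialysis followed by ethanol raises neutral gels' counts about tenfold, to the level of highly charged gels, through an unknown mechanism. A model trained on rinsed gels therefore learns that charge is indispensable.

Because this is established for only one line and gel family, check before fitting. Split every formulation, including the neutral one, between rinsing alone and several days of water dialysis plus an hour in 70% ethanol. Wash, equilibrate and seed both together. If neutral gels catch up, train the model on treated gels.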